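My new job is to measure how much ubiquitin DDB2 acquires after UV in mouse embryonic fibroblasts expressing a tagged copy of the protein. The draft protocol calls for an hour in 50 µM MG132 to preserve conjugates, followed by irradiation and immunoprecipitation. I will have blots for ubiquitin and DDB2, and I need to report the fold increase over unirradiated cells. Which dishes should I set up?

The hour in MG132 needs the most thought. In cultured human cells, that pretreatment strongly suppresses UV-induced DDB2 ubiquitylation, so a step meant to save my conjugates could keep them from forming. Labs differ in what they find with these inhibitors, and my cells are from mice, so I will let a pilot choose the protocol.

I need four conditions: vehicle alone, vehicle with UV, MG132 alone and MG132 with UV. As a starting point, I will give 30 J/m² UV-C, lyse in 1% SDS 15 minutes later, dilute the detergent, and digest with 0.25 U/µL Benzonase before immunoprecipitating.

For each lane, I will divide the ubiquitin signal by the recovered DDB2 signal, then divide that ratio by the one for unirradiated vehicle. That keeps a larger recovery of DDB2 from passing for heavier modification.

If the UV-induced signal holds or rises with MG132, I can keep the drug at this dose and timing. If it falls, I will drop the pretreatment and report the fold increase from cells without inhibitor.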